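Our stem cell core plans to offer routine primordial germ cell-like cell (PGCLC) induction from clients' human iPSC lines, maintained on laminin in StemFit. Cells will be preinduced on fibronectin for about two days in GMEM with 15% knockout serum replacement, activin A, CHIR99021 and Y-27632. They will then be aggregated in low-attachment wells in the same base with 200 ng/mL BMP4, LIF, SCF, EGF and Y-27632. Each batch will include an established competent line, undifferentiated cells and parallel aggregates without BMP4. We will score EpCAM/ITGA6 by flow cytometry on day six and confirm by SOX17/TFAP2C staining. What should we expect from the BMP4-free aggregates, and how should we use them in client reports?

Your preinduction should produce incipient mesoderm-like cells that are competent for germline specification but still need a BMP signal. LIF, SCF and EGF mainly support survival and proliferation, and Y-27632 helps cells survive dissociation. Endogenous BMP could specify a few cells in some lines, but it is unlikely to substitute for 200 ng/mL BMP4. You should therefore expect few or no true PGCLCs in these aggregates.

The cells that are not specified still have to go somewhere. Some will die, some will differentiate along somatic routes, and some may remain pluripotent-like. Death could leave small aggregates and few viable events after dissociation, making percentages unstable, although that will be evident from your counts. Persistence matters more, because human iPSCs themselves express both EpCAM and ITGA6, as can some epithelial derivatives. The BMP4-free sample could therefore put appreciable numbers of cells in or near your gate without containing any germ cells. Your undifferentiated control will show how much the populations overlap.

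The staining largely resolves that ambiguity. Residual pluripotent cells should lack SOX17, while endoderm should lack TFAP2C, so coexpression in the same nucleus is the informative result. A failed reagent batch is already covered by your competent line.

The remaining trouble would come when the numbers enter the report. BMP4 changes the fate and survival of the whole aggregate, so the background population without it need not exist in the same proportion with it. Subtracting one percentage from the other, or quoting fold induction, could make a competent line look poor.

Run the assay as planned, and present the BMP4-free aggregates alongside the induced ones as a control for BMP dependence, with viable counts and no subtraction. Base the competence call on a distinct EpCAM/ITGA6-high population supported by SOX17/TFAP2C coexpression that is absent or rare without BMP4. The real risk is misreading surface-positive control cells as spontaneous PGCLCs or a failed batch, and flow alone justifies neither conclusion.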